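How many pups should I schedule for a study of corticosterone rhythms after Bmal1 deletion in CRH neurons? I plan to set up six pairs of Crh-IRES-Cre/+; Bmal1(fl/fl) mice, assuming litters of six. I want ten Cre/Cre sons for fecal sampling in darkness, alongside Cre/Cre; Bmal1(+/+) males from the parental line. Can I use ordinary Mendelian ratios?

Best answer: Those pairs carry a tool that may reach only part of its target population. That matters whenever you measure something that the untouched cells can maintain. One Crh-IRES-Cre copy can leave BMAL1 in CRH neurons, presumably through incomplete recombination, so corticosterone cycles normally and the clock looks unneeded. Labs report mixed results, which is why knockouts are routinely checked by staining.

Your single-copy mice are only parents, though. They may well retain BMAL1, but the protein in their neurons can't change which alleles they transmit, and your experimental mice have two copies and the matching control.

Use the ordinary ratios. A quarter of the pups will be Cre/Cre and half of those male, so ten sons take about eighty pups. Schedule fourteen litters, with a few extra for chance.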